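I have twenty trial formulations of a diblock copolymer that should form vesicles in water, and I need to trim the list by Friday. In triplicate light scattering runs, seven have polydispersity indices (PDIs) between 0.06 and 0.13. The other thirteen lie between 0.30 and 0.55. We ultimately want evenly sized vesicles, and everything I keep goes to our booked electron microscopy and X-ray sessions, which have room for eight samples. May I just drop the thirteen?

Make the cut at the large gap, and keep all seven samples below it. PDI causes trouble when it is used to certify a batch as narrow or to choose between close values such as 0.06 and 0.13, whose true order may be the opposite. You are doing neither, since every survivor goes on to imaging and X-ray scattering. Light scattering is well suited to this coarse screen, and repeated values of 0.30 or more point to broad or aggregated dispersions.

1. Glance over the correlation curves and count rates, as in any run, to make sure that a dust spike or weak signal has not condemned a sample.
2. Record the z-average and PDI for all twenty formulations.
3. Set aside the thirteen, noting that they were broad or aggregated as prepared.
4. Send the seven forward as equal candidates, and let the booked sessions settle their morphology and radius spread.

There is no need to find extra instrument time for the rejected samples. Your shortlist can go out on Friday.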